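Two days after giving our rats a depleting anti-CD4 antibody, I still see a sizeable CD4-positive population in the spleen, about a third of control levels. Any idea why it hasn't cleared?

The first thing I'd suspect is that many of those cells aren't T cells. In rats, CD4 is also expressed by most marginal zone B cells, monocytes, many macrophages and some dendritic cells, which may persist after T cells have gone. Regate on live CD3-positive or TCRαβ-positive cells and calculate numbers per spleen, since percentages shift as cells disappear. If the survivors are CD3-negative, your depletion may be fine. Myeloid cells tend to be CD4-dim and higher in side scatter, whereas marginal zone B cells are CD45RA-positive and HIS57-bright, and can match T cells for CD4. On sections, the marginal zone and red pulp macrophages give the same misleading impression.

If they really are T cells, there are three main possibilities:

- Day 2 may be too early. Spleen and lymph nodes clear more slowly than blood, and coated cells can linger. Stain a separate aliquot with rat-adsorbed anti-mouse IgG, assuming yours is a mouse antibody. If the T cells are heavily coated, look again at days 5 to 7.
- The dose may be too low, or the injection may have missed. Little coating with bright CD4 staining points this way, and one or two outliers suggest misplaced intraperitoneal injections. Pilot your current dose against two to three times as much, given on three consecutive days, intravenously if practical.
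- The clone may deplete only partially. W3/25 mainly blocks, and even OX-38 often leaves a substantial residue, with memory and regulatory cells tending to resist anti-CD4 depletion. If coated cells persist at a week, more antibody is unlikely to help.

Bear in mind that the injected antibody can mask or downregulate CD4, making depletion look better than it is. Detect with a noncompeting clone, such as OX-35 after OX-38 or W3/25, and cross-check by counting CD3-positive CD8-negative cells.

For the next run, I'd stain CD3, CD4, CD8, CD11b/c, CD45RA and HIS57 at days 2 and 7 in three treated rats and three isotype controls per time point. The antibody may also remove marginal zone B cells, so count them before attributing any effect to T cell loss. If you need near-complete, lasting removal, consider adult thymectomy before depletion, or athymic rats if losing CD8 T cells too is acceptable.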